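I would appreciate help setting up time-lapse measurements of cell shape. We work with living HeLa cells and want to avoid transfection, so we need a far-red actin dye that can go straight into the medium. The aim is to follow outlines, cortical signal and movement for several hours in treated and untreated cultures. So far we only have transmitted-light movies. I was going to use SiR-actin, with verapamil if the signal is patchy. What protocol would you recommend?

Change the probe to SiR-XActin. Despite the similar name, it is a different compound, with roughly a hundredth of the affinity for filaments, and it disturbs them less.

SiR-actin stabilises the structure you want to observe. In HeLa cells, even 100 nM can produce aggregates and blebs over six hours, while going down to 30 nM leaves the signal weak after two hours. Rescuing the signal with verapamil can set off blebbing within an hour. Your movies could then record the stain's effects mixed with those of your treatment.

1. Prepare culture medium containing 0.5–1 µM SiR-XActin. Begin at 1 µM if the cells will be dividing, and add no verapamil.
2. Leave the cells in it for about two hours at 37°C, which should give even labelling.
3. Start imaging without a wash. The signal fades quickly once free probe is removed, so any treatment or replacement medium must contain it too. Kept that way, staining can last more than a day.
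4. Before the main experiment, run a pilot covering the full staining and imaging time, with solvent-only wells alongside. Select the lowest dose that outlines most of the cells you can see in transmitted light.
5. Use transmitted light to compare blebbing and circularity (4π × area / perimeter²) between stained and solvent-only wells. Examine the fluorescence for clumps and thickened fibres.
6. Treat widespread interphase blebbing, or blebbing throughout mitotic rounding, as a likely artefact. Short-lived blebs at the poles in anaphase are normal. On-time division does not prove that shape is unaffected.

The pilot matters because this advice rests on the developers' mostly qualitative descriptions of shape. Repeat it if you change cell line, since responses differ, or fluorophore, since XActin with MaP500 or MaP555 may still stain better with verapamil.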